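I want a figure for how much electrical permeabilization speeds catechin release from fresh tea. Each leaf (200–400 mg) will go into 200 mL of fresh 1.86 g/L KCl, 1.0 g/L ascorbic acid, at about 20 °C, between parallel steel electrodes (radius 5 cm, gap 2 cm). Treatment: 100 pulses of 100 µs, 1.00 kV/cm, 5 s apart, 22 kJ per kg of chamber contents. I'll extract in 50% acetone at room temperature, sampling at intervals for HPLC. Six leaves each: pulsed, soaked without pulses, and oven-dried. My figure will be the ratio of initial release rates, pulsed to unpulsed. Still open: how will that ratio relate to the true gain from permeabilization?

The ratio should be a fair estimate of the gain from permeabilization under these extraction conditions, with no thermal correction needed.

Current through the KCl does produce heat, but 22 kJ/kg divided by about 4.2 kJ/kg per degree gives a rise of only about 5 °C, even with no losses. That takes the bath from 20 °C to roughly 25 °C over about eight minutes. Each pulse adds about 0.05 °C, and a thin leaf equilibrates with the liquid in the 5 s between pulses, so heat cannot build up locally. Thermal membrane damage needs roughly 45–50 °C or more. Fresh solution for each leaf prevents cumulative warming, and both groups are then extracted at the same temperature.

The soaked leaves share the salt and ascorbate exposure, making them the right denominator. The dried leaves are a separate benchmark. I will take slopes from the early, near-linear points, normalise to leaf mass, and report the pulsed-to-soaked ratio with a confidence interval from the six leaves per group.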